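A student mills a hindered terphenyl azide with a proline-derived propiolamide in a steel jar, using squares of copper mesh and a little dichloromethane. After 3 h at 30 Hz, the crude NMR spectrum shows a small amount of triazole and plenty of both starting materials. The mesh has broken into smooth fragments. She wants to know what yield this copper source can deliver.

Begin with what produces her measurement. In a simple first-order picture, conversion is X = 1 − exp(−kct), where k reflects the pair's reactivity, c is the average available Cu(I), and t is time. Bulky partners make k small. Metallic mesh can leave c small too, however much is loaded. Low conversion therefore reveals a small kct without establishing a ceiling.

She can change both c and t. A reductant seems pointless, since the metal must be oxidized, but sodium ascorbate may release Cu(I) from surface oxides and keep it reduced. That explanation is unproven and the evidence is narrow, but ascorbate can roughly triple an early yield, and longer milling can double it again or more.

The procedure follows. After confirming that the azide tolerates heat and impact and contains no sodium azide, she should load matched jars with and without 1.0 equivalent of sodium ascorbate. She should mill at 30 Hz and measure conversion against an NMR internal standard at 3, 6 and 8 h, continuing while it rises. Etching suggests activation, and the plateau answers her question.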